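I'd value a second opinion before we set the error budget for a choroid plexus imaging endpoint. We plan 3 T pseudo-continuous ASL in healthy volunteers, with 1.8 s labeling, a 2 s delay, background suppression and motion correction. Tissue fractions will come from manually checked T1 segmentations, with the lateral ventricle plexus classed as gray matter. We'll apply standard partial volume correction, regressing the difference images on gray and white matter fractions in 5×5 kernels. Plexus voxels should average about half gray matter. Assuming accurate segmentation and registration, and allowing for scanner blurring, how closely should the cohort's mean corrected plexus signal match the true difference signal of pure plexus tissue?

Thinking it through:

With segmentation, registration and blurring accounted for, accuracy depends on the regression model. It assumes that each tissue has a uniform signal within the kernel and that cerebrospinal fluid contributes no difference signal.

Random noise should largely average out across the cohort, while background suppression and motion correction limit subtraction artifacts. A 2 s delay should allow most labeled blood to arrive in healthy volunteers. Uncertainty about plexus relaxation times matters for conversion to flow, but not for recovering the difference signal itself. Kernels that include thalamus or hippocampus will pull the estimate toward ordinary gray matter, probably downward, although this should matter less where plexus is surrounded by ventricle.

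In those ventricular voxels, the assumption of silent fluid becomes the weak point. The plexus passes water rapidly from blood into cerebrospinal fluid, and labeled water arriving there decays slowly because the fluid's T1 is about four seconds. With 1.8 s of labeling and a 2 s delay, some label should have crossed by readout. Background suppression reduces the static fluid signal but does not remove this difference signal.

Having no fluid term, the regression will assign much of that label to the plexus. In a voxel that is half plexus and half fluid, the corrected value is approximately the true plexus signal plus the neighboring fluid signal. For illustration, fluid carrying a fifth of the plexus signal per unit volume would produce a 20 percent overestimate. More volunteers would not reduce this bias.

A close match should therefore not be assumed. The cohort mean is likely to run high, plausibly by ten percent or more, although the magnitude is uncertain and neighboring gray matter could offset it. Before fixing the error budget, refit pilot data with a cerebrospinal fluid regressor and use the shift to estimate a systematic error term.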